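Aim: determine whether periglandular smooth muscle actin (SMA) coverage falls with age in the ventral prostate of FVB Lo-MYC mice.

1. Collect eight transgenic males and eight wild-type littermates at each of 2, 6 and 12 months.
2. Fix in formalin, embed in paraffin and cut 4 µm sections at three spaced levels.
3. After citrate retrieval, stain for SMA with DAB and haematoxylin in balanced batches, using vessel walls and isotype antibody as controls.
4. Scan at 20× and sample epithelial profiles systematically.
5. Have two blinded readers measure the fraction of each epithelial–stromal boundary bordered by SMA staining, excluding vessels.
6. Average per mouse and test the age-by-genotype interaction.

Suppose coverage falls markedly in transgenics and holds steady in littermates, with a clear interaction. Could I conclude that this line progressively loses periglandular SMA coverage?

For this result to mislead us, something would have to erase or hide SMA staining specifically in older transgenic glands. Formalin is a candidate, since it masks epitopes and enlarged prostates may fix unevenly. But the mouse ventral lobe is small, and vessel walls in the same section undergo the same fixation and retrieval. Well-stained vessels beside bare glands argue against technical failure, although thick vessel walls are an imperfect guide to very thin muscle. Balanced batches keep differences in DAB development from tracking age or genotype.

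Hot citrate can lift delicate stroma, and paraffin processing can shrink epithelium away from its sheath. Both leave tears or clefts that we can recognise with haematoxylin, and neither readily mimics marked, progressive loss along intact boundaries. Crowded MYC-driven nuclei will darken the counterstain, but they lie on the epithelial side and should not conceal stromal DAB. The antibody also stains myofibroblasts, which would tend to fill gaps, and our claim concerns SMA coverage whichever cells supply it.

Then we have geometry. Expanding glands may spread the same muscle over a longer boundary, and invasive profiles may emerge without a sheath. Either would lower the measured fraction without any muscle cell dying, but both are real reductions in coverage. Oblique cuts blur individual boundaries, yet systematic sampling at three levels makes them an unlikely source of a large interaction. Stable littermates argue against ordinary ageing, and averaging per mouse prevents one tumour with many profiles from dominating. Different mice at each age are appropriate for a claim about the line.

So yes, I would go ahead as planned and conclude that periglandular SMA coverage in the ventral prostate falls progressively in this line, given a decline across the three ages. I am fairly confident that the risk of a processing artefact producing this pattern is small. The conclusion describes coverage, leaving open whether muscle cells die, lose SMA or are outgrown by the epithelium.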